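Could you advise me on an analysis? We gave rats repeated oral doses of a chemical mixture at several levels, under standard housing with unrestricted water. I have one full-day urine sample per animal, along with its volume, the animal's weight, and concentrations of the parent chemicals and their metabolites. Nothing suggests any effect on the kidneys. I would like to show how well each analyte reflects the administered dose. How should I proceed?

Most people would first multiply every concentration by urine volume, expecting the amount excreted to give a tighter fit. In a design like yours, that can weaken the relationship for most of the panel. Parent compounds and lipophilic metabolites are the likeliest to suffer, and even polar metabolites may lose or gain just a few hundredths in R².

The probable explanation is that your housing and collection schedule have already smoothed out much of the dilution. Multiplication cannot remove differences in absorption, metabolism or assay recovery, and it imports the error from urine that never reached the tube. Make concentration your default, and examine each analyte as follows.

1. Plot volume against dose. If there is a trend, conversion will alter the dose signal itself as well as the scatter.
2. Compute amount = concentration × volume. If you dosed per kilogram and weights differ, compute amount per kilogram too.
3. For detected values, take logs of concentration and volume, and subtract their respective dose-group means. Call these residuals c and v. Log amount has residual variance Var(c) + Var(v) + 2Cov(c,v).
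4. Regress c on v. A slope of −1 indicates pure dilution, and zero indicates independence from flow. Conversion reduces log-scale scatter only below −0.5.
5. Fit concentration and amount against dose using the same rats. Resample rats with replacement within dose groups, refitting each time, to obtain an interval for the R² difference. Switch only for a convincing gain.
6. Inspect rank correlations and the separation of neighboring doses. If the top groups overlap, look for a plateau before blaming dilution.

The evidence for the expected sizes is thin and the mechanism is unconfirmed, so let your own comparison decide. Those expectations do not cover spot samples or treatments affecting the kidneys. If you later need excretion fractions, use amounts whatever the fit.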